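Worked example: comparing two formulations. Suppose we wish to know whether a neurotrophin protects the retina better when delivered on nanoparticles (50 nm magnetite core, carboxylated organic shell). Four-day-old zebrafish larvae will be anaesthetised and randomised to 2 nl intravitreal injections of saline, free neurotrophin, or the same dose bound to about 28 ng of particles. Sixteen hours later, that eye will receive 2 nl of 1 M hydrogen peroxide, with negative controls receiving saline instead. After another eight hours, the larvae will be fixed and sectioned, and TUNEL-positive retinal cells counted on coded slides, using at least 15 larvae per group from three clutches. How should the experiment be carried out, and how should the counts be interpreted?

My first question is whether magnetite could change the injury by itself. Roughly, 28 ng is 0.12 nmol of Fe3O4 against 2 nmol of peroxide, so direct consumption is small. Catalytic breakdown is possible, but to mimic protection it would have to remove much of the dose before it reached the retina. Peroxide crosses this tiny eye in seconds to tens of seconds, and coated magnetite at neutral pH should work far more slowly. Fenton chemistry could add damage, but little iron is exposed, the radicals react mostly at the particle surface, and the effect would tend to hide protection. I doubt either process would decide the comparison.

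I would therefore run it as planned, calibrating the droplets, giving every group both punctures and counting matched central sections to obtain one value per larva, normalised to retinal area. A particles-only group would help confirm the mechanism, though I expect it to resemble saline pretreatment. Peroxide should first raise counts clearly above the negative controls. If the particle group then has fewer TUNEL-positive cells than the free neurotrophin group, I would conclude that this formulation protects better at eight hours, plausibly through better retention or stability of the protein.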